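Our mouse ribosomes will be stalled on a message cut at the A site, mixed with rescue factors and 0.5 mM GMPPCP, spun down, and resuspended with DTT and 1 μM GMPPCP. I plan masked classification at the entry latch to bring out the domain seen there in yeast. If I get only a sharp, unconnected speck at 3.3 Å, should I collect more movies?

Consider first that you are searching a deliberately emptied site, previously exposed to plenty of a small molecule akin to its proper cargo. A guest picked up that way stays small however many images you average.

Cutting the message frees RNA-binding contacts that GMPPCP could take over. Your speck might be an entire nucleotide, and treating it as the tip of a mobile domain would waste microscope time.

Although the evidence is preliminary, GMPPCP may survive at the latch after pelleting and a nominal 500-fold dilution. Test it with the data you have before pursuing the yeast domain. If the speck matches another nucleotide in size, fit GMPPCP, looking for base stacking and phosphates near lysine, arginine or magnesium. If it beats other additives in half-map checks, call it a probable leftover from assembly at 0.5 mM.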